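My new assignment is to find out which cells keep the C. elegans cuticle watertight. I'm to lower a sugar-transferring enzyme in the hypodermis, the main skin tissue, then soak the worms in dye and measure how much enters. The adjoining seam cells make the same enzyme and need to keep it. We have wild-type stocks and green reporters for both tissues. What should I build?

I'll express a hairpin in wild-type worms from hypodermis-only dpy-7syn1, since native dpy-7 fires weakly in dividing seam cells. Spread isn't inevitable: in C. elegans, a hypodermal GFP hairpin strongly silences local GFP while the seam's scm::GFP looks undimmed. Labs disagree about spread, though, and my endogenous enzyme might not be spared. I'll therefore try a GFP hairpin against both reporters first. If the seam fades, I'll repeat in a sid-1 mutant, which cannot import silencing RNA. Otherwise, I'll target the enzyme, confirm that its seam transcripts persist, and start staining.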